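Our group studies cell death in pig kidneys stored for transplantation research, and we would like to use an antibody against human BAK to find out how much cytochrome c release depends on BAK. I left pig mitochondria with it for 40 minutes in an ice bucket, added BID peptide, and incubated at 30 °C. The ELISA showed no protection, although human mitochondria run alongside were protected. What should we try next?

Give the antibody its binding time at 30 °C, before any peptide is present. Begin with 5 µg per 50 µL for 30 minutes, and keep matching tubes on ice for both species.

An ortholog can bind too slowly to be occupied in the cold, possibly because a neighboring loop has to shift first. Once peptide is added, activation may erase the epitope before the antibody catches up. Your human control confirms that the reagent is active, but cannot show that ice suits pig BAK.

Sample each pre-incubation for a native gel shift, then add peptide and run the ELISA. Binding and protection should rise together. Mitochondria from stored tissue may be fragile, so warm peptide-free tubes equally, with and without antibody, and abandon the warm step if they deteriorate. If blocking is incomplete, add time until binding stops increasing, then add antibody.

The precedent is a single antibody with human and mouse BAK, and warmth cannot help if pigs lack the epitope. Until you have checked, however, pig reactivity remains undecided.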